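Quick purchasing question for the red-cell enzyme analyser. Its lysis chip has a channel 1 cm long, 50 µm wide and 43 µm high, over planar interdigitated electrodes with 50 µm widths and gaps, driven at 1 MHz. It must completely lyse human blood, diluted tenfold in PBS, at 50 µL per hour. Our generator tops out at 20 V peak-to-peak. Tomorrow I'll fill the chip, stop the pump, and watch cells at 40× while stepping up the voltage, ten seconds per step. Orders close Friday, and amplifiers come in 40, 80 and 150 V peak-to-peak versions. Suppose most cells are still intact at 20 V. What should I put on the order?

Start by following a cell through the working chip. The channel holds about 22 nanolitres, so at 50 µL per hour the cell spends about 1.5 seconds inside and crosses roughly a hundred electrode gaps. Ten seconds per step therefore sounds generous, but that holds only if a stationary cell feels the same field as a moving one.

It probably does not. In a liquid as conductive as PBS, cells at 1 MHz are pushed away from strong fields. With the pump off, they can collect in the weak spots above the electrode centres and stay there. Flow drags them across gap after gap. Also, a cell with a punctured membrane can take time to swell and release its haemoglobin. It may look intact during your ten seconds, yet burst in the outlet tubing during a real run.

Next, ask whether 20 V is hopelessly low. It gives a 10 V peak across 50 µm, or about 2 kV per centimetre, which puts something approaching a volt across a red-cell membrane near the electrodes, and less near the ceiling. That is around the range where pores form. The frequency reduces this only modestly, and little voltage is lost at bare electrode surfaces at 1 MHz. Intact stationary cells would therefore not show that the generator is inadequate.

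Finally, think about the enzymes you want to measure. I estimate that the chip dissipates about 0.2 watts at 20 V, enough to warm a channel on glass by roughly 20 °C, and this tiny flow carries almost none of that away. Heating rises with voltage squared, so 40 V gives four times as much, risking denatured enzymes and bubbles. The larger amplifiers would be far worse at full output.

Put no amplifier on the order. I am moderately confident that 20 V will do the job under flow, though complete lysis is unproven, and the stopped-pump test risks a false failure. Make one change tomorrow: run at 50 µL per hour and judge lysis by counting intact cells in the collected outflow against a voltage-off sample.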